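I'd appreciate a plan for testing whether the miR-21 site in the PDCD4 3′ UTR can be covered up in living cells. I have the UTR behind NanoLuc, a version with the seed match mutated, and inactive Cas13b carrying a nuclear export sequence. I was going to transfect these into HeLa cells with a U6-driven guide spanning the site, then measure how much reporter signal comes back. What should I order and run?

Order the guide as a U1 cassette. Inactive Cas13b protects miRNA sites less well with U6 guides, so a small rescue could mislead you into thinking that the site is hard to cover. The suspected reason is that U6 guides linger in the nucleus, as they are known to do with CasRx. The advantage of U1 holds whatever the reason.

The fragment should open with the human U1 promoter, about 400 bp, followed by an A as the first transcribed base. Next come a 30-nucleotide spacer spanning the miR-21 site and your Cas13b direct repeat. These replace the whole snRNA body, Sm site and stem-loop 4 included. Close with U1's own downstream region and 3′ box. Order a matching non-targeting fragment as well.

Transfect each with your existing export-tagged protein, the wild-type reporter and a normalising luciferase, in replicate. Divide the targeting signal by the non-targeting signal to obtain the rescue. Run the seed mutant alongside to show what full release looks like, and judge the site on these U1 results.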